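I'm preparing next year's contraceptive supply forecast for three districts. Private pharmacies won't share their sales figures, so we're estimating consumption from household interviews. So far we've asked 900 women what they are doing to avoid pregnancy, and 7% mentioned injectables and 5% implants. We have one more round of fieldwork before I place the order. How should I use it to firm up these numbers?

Describe every method a woman hasn't volunteered and ask whether she used it in the past month, even if she denied all use. Open questions can miss substantial modern use, and in some places prompting doubles reported implants and injectables. Record both sets of answers and compare weighted shares for each product. Expect modern gains to exceed traditional gains when only her most effective method counts, and possibly rival them when all count. Evidence is mixed and prompts may invite overreporting, so check each district and request insertion or injection dates before ordering.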